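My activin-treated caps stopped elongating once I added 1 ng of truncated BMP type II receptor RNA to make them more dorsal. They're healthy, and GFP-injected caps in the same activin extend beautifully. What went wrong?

My best bet is that 1 ng of truncated receptor is inhibiting activin signaling as well as BMP signaling. This receptor can suppress Smad2 even at doses that only partly block BMP, probably by tying up shared ligands or receptor partners. The caps then stay healthy but make too little mesoderm to extend. Check the construct too, because truncated activin type II receptors block both pathways readily.

The other serious possibility is that you overshot. BMP inhibition plus activin can push caps toward head mesoderm and anterior endoderm, which don't undergo convergent extension.

To distinguish these, inject 0, 50, 100, 250, 500 and 1,000 pg per embryo, balancing total RNA with GFP, and culture each group with and without activin. Collect about ten caps per condition at stage 10.5 to 11, and keep others until siblings reach stage 18 to 20 for elongation and neural markers.

- If Xbra, goosecoid and chordin all fall, activin signaling is blocked. Expect neural tissue and cement gland later. Use a dose that lowers a BMP target such as vent1 while sparing Xbra, even if BMP blockade is partial.
- If goosecoid, chordin and cerberus are high while Xbra falls, the caps are too anterior. Reduce activin in twofold steps.
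- If these markers are normal and muscle actin appears later, the movements themselves are impaired. This is less likely, and I'd still lower the RNA first.

Cross-inhibition varies with reagent and system, so confirm it in your caps. A phospho-Smad2 blot about an hour after adding activin is the quickest test. A drop relative to GFP caps points to cross-inhibition and sets your upper dose limit, while phospho-Smad1 shows whether BMP is blocked.

There may be no dose that separates the two effects. In that case, try 10 to 20 µM dorsomorphin, or noggin RNA titrated down from about 10 pg. Both can also lower Smad2 activity as the dose rises, so check both phospho-Smads again, and retitrate the activin to avoid overshooting. Cut and treat all groups at matched stages around 8 to 9, since responsiveness to activin fades during gastrulation.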